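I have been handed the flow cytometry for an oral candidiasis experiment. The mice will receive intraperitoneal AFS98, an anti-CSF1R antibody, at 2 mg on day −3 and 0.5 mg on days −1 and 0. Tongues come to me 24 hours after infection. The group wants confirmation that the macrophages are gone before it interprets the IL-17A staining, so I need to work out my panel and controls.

First, what should actually disappear? Other organs would suggest macrophages, but in the infected tongue this short course mainly removes Langerin⁺ dendritic cells (DCs). Langerin⁻ CD11c⁺MHCII⁺ cells, mostly macrophages and monocyte-derived cells, stay near control numbers. If I score macrophage loss, I could reject a treatment that worked.

So I need to recover the intraepithelial cells, which routine digestion can miss. I will trim off muscle, mince, and digest for 45 minutes at 37°C in trypsin (1 mg/ml), collagenase IV (2.4 mg/ml) and DNase I. Then I will strain and stain without a density gradient.

I will gate live CD45⁺CD11c⁺MHCII⁺ cells and split them four ways by Langerin and CD11b. For live sorting, EpCAM can replace Langerin.

Could CD64 identify the macrophages? No, because tongue Langerin⁺ cells are CD64-high despite expressing the DC factor Zbtb46, which both Langerin⁻ subsets lack. I will also leave the CD11b-low Langerin⁻ subset unassigned, since it is F4/80-high but Batf3-dependent.

Neutrophils and monocytes will still arrive. Monocytes enter the CD11b-high Langerin⁻ gate and could hide a loss of residents, so I need Ly6C and CCR2 to separate them.

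Infection itself lowers Langerin⁺ numbers and raises Langerin⁻ numbers. I will therefore compare bead-based absolute counts against infected, isotype-treated mice, adding uninfected groups with and without antibody to measure resident depletion directly. My criterion for success is Langerin⁺ loss, ideally confirmed in stained epithelial sheets.

If IL-17A-producing lymphocytes decline, my leading explanation will be the loss of DCs supplying IL-1β, IL-6 and IL-23, although surviving cells might also function differently.

The evidence for this pattern is thin, covering one regimen and time point. I cannot exclude partial macrophage loss or speak for macrophages outside my gate, and any new schedule or tissue will need fresh counts.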